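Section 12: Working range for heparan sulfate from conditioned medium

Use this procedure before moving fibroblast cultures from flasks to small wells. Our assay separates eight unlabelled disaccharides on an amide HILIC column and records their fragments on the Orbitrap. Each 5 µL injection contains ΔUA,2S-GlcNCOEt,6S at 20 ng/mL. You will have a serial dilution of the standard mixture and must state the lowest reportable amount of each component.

Each recorded peak combines real analyte with anything the internal standard contributes. Only the former shrinks on dilution, so a visible peak does not prove detection. The standard's closest match, ΔUA,2S-GlcNAc,6S, may therefore require about tenfold more material than even the labile trisulfated disaccharide. That figure is provisional, so measure your own.

1. Run solvent and replicate internal-standard-only blanks first, inspecting every transition. This matters most, because solvent alone cannot reveal background from the spike.

2. Repeat at 10 and 40 ng/mL. Proportional background identifies the spike as its source.

3. Compare retention and fragment ratios with authentic analyte. A match suggests an impurity, which resolution cannot remove, so reduce the spike or change lots. If the peak instead follows the internal standard's retention, adjust isolation, fragments or gradient.

4. Adopt the lowest precise spike throughout, to keep background small and equal.

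5. Regress analyte-to-standard area ratio on amount. Estimate detection as 3.3s/slope and quantification as 10s/slope, where s is the ratio's standard deviation in spiked blanks. These are estimates, so verify them with low-level replicates.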